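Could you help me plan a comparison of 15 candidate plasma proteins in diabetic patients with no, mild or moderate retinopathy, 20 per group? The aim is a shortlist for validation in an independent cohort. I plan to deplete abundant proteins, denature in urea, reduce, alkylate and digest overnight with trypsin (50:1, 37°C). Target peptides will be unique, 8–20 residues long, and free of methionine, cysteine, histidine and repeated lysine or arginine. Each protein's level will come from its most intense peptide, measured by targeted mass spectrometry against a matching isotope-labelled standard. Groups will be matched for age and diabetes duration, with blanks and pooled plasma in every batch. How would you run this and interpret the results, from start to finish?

I'd start with the amounts, all rough. Ten microlitres of plasma holds 700 µg of protein, leaving about 50 µg after depletion and requiring 1 µg of trypsin. Injecting 1 µg of digest delivers about 4 fmol of a 50 kDa protein present at 1 µg/mL, which is comfortable for nanoflow targeted measurement. At 10 ng/mL you have only 40 amol, so check scarce candidates in pooled plasma first.

Could one peptide misrepresent its protein? The labelled standard corrects for ionisation but not digestion. However, a consistent digestion shortfall cancels between groups, and your sequence rules remove several common sources of variability. Lysine glycation can block cleavage, but usually affects a few percent or less of a given site, with still smaller differences between diabetic groups. Mimicking a 1.5-fold change would require losing a third of the signal in one group. That is unlikely, and fragment ratios will expose most interference, so one peptide is reasonable for shortlisting.

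Collect plasma uniformly, balance groups across batches and deplete equal volumes within the resin's capacity. Use fresh urea without heating above 37°C, reduce, alkylate and dilute below 1 M before adding trypsin. Add labelled standards near endogenous levels before desalting. Monitor at least three transitions per peptide, requiring co-elution and matching fragment ratios, responses within the linear range, clean blanks and pooled-plasma CVs below about 20%.

Compare log light-to-heavy ratios across the groups, controlling false discovery over the 15 proteins and checking whether HbA1c or kidney function explains any association. With 30% total variation, 20 per group can detect roughly 1.3-fold differences, or 1.4-fold after correction. Run the plan as designed and shortlist by effect size, precision and pattern across stages. Treat hits as candidate associations and misses as inconclusive for small effects, then add a second peptide or immunoassay during independent validation.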